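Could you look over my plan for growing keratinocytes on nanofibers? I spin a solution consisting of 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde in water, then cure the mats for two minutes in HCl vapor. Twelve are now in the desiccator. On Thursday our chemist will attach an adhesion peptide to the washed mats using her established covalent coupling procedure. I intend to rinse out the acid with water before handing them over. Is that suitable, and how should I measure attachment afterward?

A quick count of undisturbed cells would overstate attachment, because most cells cling weakly even to plain PVA. Your rinse, however, is fine.

The first liquid matters when free peptide has been blended into the spinning solution. Curing does not secure that peptide, so those mats need 12 hours in 1 M NaOH before any washing. Yours receive their peptide afterward, which leaves none for this rinse to remove.

1. Wash in changes of water until the pH matches that of the fresh water.
2. Have your chemist couple the peptide and clear the reagents as usual. Ask her to process some mats without peptide as controls.
3. Disinfect both sets, equilibrate them in medium and check an extract for cytotoxicity.
4. Seed equal numbers of keratinocytes. A few hours later, shake at 50 rpm for 10 minutes and count both attached and floating cells.

Look again over the next two days. Useful adhesion should produce cell layers, whereas plain PVA tends to produce clumps.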